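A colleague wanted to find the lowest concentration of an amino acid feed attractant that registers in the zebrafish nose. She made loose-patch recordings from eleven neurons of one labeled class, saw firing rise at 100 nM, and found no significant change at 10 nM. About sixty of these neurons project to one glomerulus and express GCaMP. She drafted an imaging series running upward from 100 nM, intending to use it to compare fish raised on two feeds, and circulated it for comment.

The usual approach is to let the electrode set the bottom of the imaging series, and it risks putting the threshold too high. Each recording must pick out perhaps one extra spike from spontaneous activity. An image of this glomerulus combines sixty axons on every presentation, so one fish supplies more neurons than all eleven recordings. That gain can exceed what is lost to the indicator and the optics. I recommend the following revision.

1. Read the 10 nM result as an upper bound. Use its confidence interval and the trend at higher concentrations to choose a plausible rate increase, Δr.
2. Calculate σ, the standard deviation of firing rate between trials. For Poisson firing, this is √(r/T), where r is the baseline rate and T is the counting window.
3. Compute detectability for N axons as d′ = Δr√N/σ. Suppose r is 2 Hz, T is 2 seconds and Δr is 0.3 Hz. One neuron then gives 0.3, while sixty give about 2.3, before losses from correlated firing and imaging noise.
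4. Given this convergence and the clear spiking at 100 nM, plan for a small signal at 10 nM. Extend the series below that as well.
5. Outline the labeled terminals as one region, extract ΔF/F, and average repeated presentations within each fish.
6. Accept a response only if it exceeds the water control and rises with concentration. Confirm it in mitral cells if practical.

The advantage has little direct testing beyond one odor and receptor in flies, and patchy labeling or poor optics could remove it. The extended series will show whether it holds here.

The feed comparison also needs spike dose-response curves from both groups, since terminal calcium can shift independently of firing. If the two measures disagree, she should examine presynaptic inhibition, synapse number and terminal calcium handling before claiming that feed changes receptor sensitivity.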